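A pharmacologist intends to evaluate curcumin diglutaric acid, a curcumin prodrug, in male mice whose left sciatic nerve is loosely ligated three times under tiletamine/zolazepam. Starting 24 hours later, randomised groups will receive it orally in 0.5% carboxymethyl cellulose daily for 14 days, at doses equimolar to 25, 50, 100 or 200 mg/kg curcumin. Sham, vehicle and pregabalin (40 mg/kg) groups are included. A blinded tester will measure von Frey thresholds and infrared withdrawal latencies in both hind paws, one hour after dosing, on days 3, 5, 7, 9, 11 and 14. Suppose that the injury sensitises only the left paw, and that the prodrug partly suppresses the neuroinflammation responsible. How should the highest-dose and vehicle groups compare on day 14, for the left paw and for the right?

Follow the dose first. The top level is roughly 325 mg/kg of prodrug, given as a suspension. Some will remain in the gut, some will hydrolyse to curcumin and glutaric acid, and much of the absorbed curcumin will be conjugated and cleared. Those losses limit potency, but your premise is that enough arrives to suppress part of the neuroinflammation. The glutarate should be readily metabolised or excreted. By day 14, the effect will reflect two weeks of treatment plus any acute contribution from the last dose.

Less inflammation around the injured nerve and in the spinal cord means less amplification of input from the left paw, so more force or longer heating is needed to trigger withdrawal. The right paw has no sensitisation to remove, and this mechanism should leave its normal nociception alone.

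The last step is movement, where sedation or muscle relaxation could pass for pain relief. It would have to be strong enough to blunt a simple withdrawal reflex, which is unlikely at the low systemic exposure that oral curcumin provides. Tiletamine/zolazepam will be long gone and was given to both groups. A general motor deficit should also raise right-paw readings, so the design already contains a useful check. Pregabalin is the more plausible sedative, and it doesn't enter this comparison.

On day 14, expect the highest-dose group to have higher von Frey thresholds and longer infrared withdrawal latencies than vehicle in the left paw, with recovery towards sham values but probably falling short of them. In the right paw, both measures should be about the same in the two groups and close to sham. That pattern would support partial relief of the injury-induced hypersensitivity.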